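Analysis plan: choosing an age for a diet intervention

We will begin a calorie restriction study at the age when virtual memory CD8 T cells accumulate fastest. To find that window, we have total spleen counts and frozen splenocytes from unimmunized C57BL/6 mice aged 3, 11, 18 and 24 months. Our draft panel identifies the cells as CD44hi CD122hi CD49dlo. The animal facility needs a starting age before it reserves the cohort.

First, split the gate with anti-Ly49 clone 14B11, because it also holds Ly49+ regulatory CD8 T cells. These peak around 10–12 months and then decline while virtual memory cells keep accumulating, so pooled counts could favor too early a start.

For each mouse, measure the Ly49+ fraction, f, and multiply gated cells per spleen by (1 − f). Start the diet at the beginning of the interval with the greatest monthly Ly49− gain. Findings differ between laboratories, so plot both fractions against age in our colony before reserving animals.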